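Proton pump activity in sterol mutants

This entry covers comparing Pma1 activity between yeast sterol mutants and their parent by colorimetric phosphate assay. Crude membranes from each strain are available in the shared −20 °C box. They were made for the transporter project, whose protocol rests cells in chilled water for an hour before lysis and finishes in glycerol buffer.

1. Grow new cultures and omit the water rest, because starvation costs about 80% of Pma1 activity.
2. Assay on preparation day. Frozen storage costs about half even in glycerol, so the boxed stocks may have nothing detectable.
3. Run untreated, 400 µM vanadate and 40 µM oligomycin wells, since vanadate sensitivity alone can be entirely background.
4. Take vanadate-sensitive minus oligomycin-sensitive activity as Pma1. Differences within replicate scatter count as undetectable.
5. Check fresh against thawed portions before trusting storage, because these estimates cover few conditions.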